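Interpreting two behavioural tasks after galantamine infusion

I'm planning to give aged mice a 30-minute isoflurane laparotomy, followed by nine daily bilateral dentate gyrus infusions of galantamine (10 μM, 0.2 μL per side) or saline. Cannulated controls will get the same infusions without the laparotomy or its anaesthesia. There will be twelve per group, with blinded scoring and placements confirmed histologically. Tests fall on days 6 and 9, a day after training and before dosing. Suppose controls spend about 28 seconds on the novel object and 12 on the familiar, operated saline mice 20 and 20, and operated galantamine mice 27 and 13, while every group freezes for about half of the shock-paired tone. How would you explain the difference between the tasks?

Let's first turn the object times into preferences. Controls spend 70% of their exploration on the novel object, operated saline mice 50%, and operated galantamine mice about 68%. We have a loss of discrimination and a nearly complete rescue, alongside unchanged tone freezing.

Could surgery or galantamine simply be changing movement? To erase a preference, sluggishness would have to curtail the animals' inspection of the objects, yet every group explores for 40 seconds and only the allocation differs. Testing before dosing also makes an acute motor effect unlikely, and a movement change would have to offset a fear deficit rather exactly to leave freezing equal.

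Could the tone test be saturated? At about 50% freezing, we have room to see a change in either direction, so a hidden large deficit is unlikely, although a subtle one could escape us.

Now we can sketch the circuits. Recognising an object after a day draws on the hippocampus as well as perirhinal cortex. Associating a tone with a shock relies mainly on auditory inputs to the amygdala and ordinarily survives hippocampal dysfunction.

Our best explanation is therefore that laparotomy with anaesthesia impairs hippocampus-supported recognition memory while sparing cued fear. Galantamine plausibly restores recognition by strengthening cholinergic signalling in and around the dentate gyrus, while the tone task has no deficit to rescue. Because dosing spans training, the benefit could lie in encoding or consolidation, and it need not mean that surgery itself lowered acetylcholine.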